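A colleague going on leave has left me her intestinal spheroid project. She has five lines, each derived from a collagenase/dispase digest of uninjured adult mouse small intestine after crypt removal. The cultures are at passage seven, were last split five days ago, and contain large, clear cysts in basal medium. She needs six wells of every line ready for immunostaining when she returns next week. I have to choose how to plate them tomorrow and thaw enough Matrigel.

I remember that this kind of culture can be hard to start. A fresh enzymatic digest of adult intestinal wall often produces nothing when mixed directly into gel. At that stage, the cells should go onto set Matrigel in liquid medium, attach for an hour, and then be covered with more gel.

These lines, however, are at passage seven. The attachment step matters only at the first seeding from tissue, and established spheroids grow well when embedded directly. Building layers would use extra time and Matrigel for no expected gain, so I will make ordinary domes.

Tomorrow is a good time to split, since the cysts are expanded and still clear. I will collect them, break them into fragments, spin them down and resuspend them in cold Matrigel at her usual ratio. After the domes set at 37°C, I will add basal medium and change it every other day. I will thaw enough gel for thirty domes plus maintenance wells, and expect to fix or split again in four to six days.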